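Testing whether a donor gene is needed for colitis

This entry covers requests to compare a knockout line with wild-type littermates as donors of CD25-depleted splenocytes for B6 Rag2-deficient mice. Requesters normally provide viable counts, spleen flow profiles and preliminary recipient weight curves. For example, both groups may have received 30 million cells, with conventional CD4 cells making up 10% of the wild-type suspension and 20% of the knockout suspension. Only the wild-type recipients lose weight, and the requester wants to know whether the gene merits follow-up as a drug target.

Most people would first compare the groups at equal total cell numbers and attribute the difference to the gene's role in inflammation. Here, that compares 3 million conventional CD4 cells with 6 million. Even with wild-type donors, the larger number can prevent colitis when B cells and CD25−Foxp3+ cells accompany it, because Tregs are rebuilt after transfer. Exclude this before nominating a target.

1. Stain both depleted suspensions for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable dose. Protection is plausible at around 6 million conventional CD4 cells, for which 10 million B cells and about 1% residual Foxp3+ cells among CD4 cells are enough support.
2. Repeat with about 3 million CD4+CD25− cells in each group. In the example, this means 30 million wild-type and 15 million knockout splenocytes. Matching upward could protect both groups.
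3. Add a purified CD4 or B cell-depleted comparison if you need higher doses, since purified CD4 cells still cause disease at 6–10 million. Reporter-based removal of Foxp3+ cells also lifts protection, but can kill recipients before week four.
4. Pilot new doses beside the established one, including wild-type cells at the knockout's original CD4 dose. This tests whether number alone explains the result. The threshold is thinly supported, intermediate doses are unmapped, and microbiota or depletion efficiency may move it.
5. Measure Foxp3+ cells among blood CD4 cells on days 14 and 28, because groups can diverge early. Protected mice may reach a little over twice the frequency of diseased mice, but there is no validated cutoff.
6. Score all colons around day 28, unless humane endpoints come first. Good weights and high total Treg frequencies can conceal severe colitis when converted Tregs are few. Congenic markers let you track conversion.

Advance the gene only if the histological difference persists at matched, disease-producing CD4 doses.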